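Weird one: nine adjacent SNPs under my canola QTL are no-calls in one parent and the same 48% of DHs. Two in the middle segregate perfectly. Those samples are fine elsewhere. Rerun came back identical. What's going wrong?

Probably nothing is wrong. That parent most likely lacks the segment, through a deletion or homoeologous exchange, and 48% fits 1:1 inheritance. A very divergent haplotype is the runner-up.

The two middle SNPs don't rule out a loss, since a probe may read the homoeologue as the other allele and still segregate 1:1. They could also be misplaced or sitting in a retained piece. BLAST their probes and check whether they cosegregate with the no-calls.

Look at raw intensities first: near-zero signal supports a null, while a strong, uncalled cluster needs reclustering. Then Sanger sequence both parents using primers that amplify both homoeologues. Where A and C differ, double peaks mean both copies are present and single peaks suggest a loss. Confirm with parental sequencing depth. A gap with doubled homoeologue coverage indicates an exchange.

Then score the nine as one presence/absence marker and rerun the QTL analysis, since the missing segment could be your causal variant.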